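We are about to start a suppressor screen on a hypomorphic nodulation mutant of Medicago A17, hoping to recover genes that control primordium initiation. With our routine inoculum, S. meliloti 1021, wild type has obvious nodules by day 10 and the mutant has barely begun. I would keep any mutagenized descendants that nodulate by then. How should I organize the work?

First establish that initiation is what your allele impairs. The less effective 1021 can stretch a hypomorph's lag while sparing wild-type timing, so your suppressors might merely improve relations with that strain.

Pilot both genotypes with each of 1021 and the well-matched S. medicae WSM419, using identical densities. Record primordia and white and pink nodules at approximately 4, 10 and 18 days, comparing the mutant's shortfall across strains. A delay with both supports your screen. If it vanishes with WSM419, treat it as strain-dependent and redesign selection around a defect that persists.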